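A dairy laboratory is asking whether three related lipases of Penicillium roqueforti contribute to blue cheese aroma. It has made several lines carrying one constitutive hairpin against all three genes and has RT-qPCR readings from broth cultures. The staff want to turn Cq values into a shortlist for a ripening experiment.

Transcript abundance reflects production divided by the decay rate constant. A hairpin accelerates decay, but surroundings can alter both terms differently in transformants and wild type. Knockdown in broth therefore need not survive in cheese, and could reverse. Only sampling cheese will tell.

With doubling each cycle, abundance is proportional to 2^(−Cq). Subtracting the mean Cq of stable, mold-specific references gives ΔCq. Hence, relative expression is 2^−(line ΔCq − wild-type ΔCq), valid for the condition sampled.

Calculate this for every lipase in replicated, age-matched cheeses, both young and ripened. Shortlist lines with all three reduced there.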